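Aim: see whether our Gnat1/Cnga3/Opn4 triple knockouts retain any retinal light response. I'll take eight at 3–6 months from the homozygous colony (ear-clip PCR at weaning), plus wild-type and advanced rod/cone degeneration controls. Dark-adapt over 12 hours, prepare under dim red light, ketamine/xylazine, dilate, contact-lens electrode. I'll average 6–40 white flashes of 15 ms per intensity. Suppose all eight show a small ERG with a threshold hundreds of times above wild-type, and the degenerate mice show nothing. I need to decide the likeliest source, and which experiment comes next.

The flat traces in degenerate mice argue against a photoelectric artefact at the electrode and indicate that the response needs rods or cones. Melanopsin is deleted, and ganglion cell photoreception would contribute very little to a flash ERG anyway.

Could these mice have been mistyped and still carry a working allele? One good Gnat1 copy would give a large rod response with a nearly normal threshold, which is not what I see. A working Cnga3 copy would fit the raised threshold better, but should give a substantial cone b-wave with bright flashes. It would also have to be present in all eight mice, bred from homozygous parents and individually typed by PCR. An occasional mistyped animal cannot explain a uniformly small response, so I'll accept the genotypes.

That leaves the question of which photoreceptor has a way around its block. Cones without CNGA3 lack the essential subunit of their transduction channel and progressively degenerate, so they are poor candidates. Rods without Gnat1 largely survive at this age and retain rhodopsin, phosphodiesterase and their own channels. They need only a substitute G protein. Cone transducin, encoded by Gnat2, can couple rhodopsin to rod phosphodiesterase, and a trace of it would give just this kind of small, insensitive response.

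Spectral sensitivity is the most direct next step. I'll record intensity-response series with photon-calibrated flashes from ultraviolet to orange. Rhodopsin predicts a peak near 500 nm. The mouse M-cone pigment, at about 508 nm, is too close to distinguish by peak alone, but cones should add strong sensitivity near 360 nm. If the spectrum is rod-like, removing Gnat2 will then test the coupling.

The likeliest source is rods signalling weakly without Gnat1, possibly through cone transducin, and the next experiment is the ERG action spectrum.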